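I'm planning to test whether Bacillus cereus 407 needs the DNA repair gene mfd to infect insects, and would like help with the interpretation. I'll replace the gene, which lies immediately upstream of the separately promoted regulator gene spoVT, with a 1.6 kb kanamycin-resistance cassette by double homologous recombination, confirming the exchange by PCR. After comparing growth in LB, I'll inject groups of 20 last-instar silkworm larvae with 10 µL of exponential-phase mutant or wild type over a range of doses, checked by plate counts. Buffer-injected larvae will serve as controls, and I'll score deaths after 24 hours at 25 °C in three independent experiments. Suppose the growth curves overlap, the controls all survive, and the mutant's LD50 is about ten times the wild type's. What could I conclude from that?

My first thought is what the cassette does besides removing mfd. It could alter transcription into spoVT, but that gene has its own promoter and acts in the forespore late in sporulation. I'm injecting vegetative cells and scoring deaths within 24 hours, whereas sporulation mainly follows in the cadaver. Even disturbed spoVT expression is unlikely to shift the LD50 tenfold.

The resistance protein could also burden the cells, but a cost that large should show in the growth curves, which overlap.

Then there is the liquid injected with the bacteria. Spent LB carries secreted toxins, and a mutant culture might carry kanamycin, neither of which the buffer control covers. Exponential cultures diluted to these doses should contribute little, and growing both strains without antibiotic and washing them alike removes the difference.

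I'd conclude that mfd contributes substantially to virulence in injected silkworms, without a general growth defect in LB. It isn't absolutely required, since the mutant still kills at higher doses. Restoring mfd would be the usual confirmation against a stray mutation. The result wouldn't establish that DNA repair is the mechanism, distinguish slower killing from less eventual killing, or speak to oral infection.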